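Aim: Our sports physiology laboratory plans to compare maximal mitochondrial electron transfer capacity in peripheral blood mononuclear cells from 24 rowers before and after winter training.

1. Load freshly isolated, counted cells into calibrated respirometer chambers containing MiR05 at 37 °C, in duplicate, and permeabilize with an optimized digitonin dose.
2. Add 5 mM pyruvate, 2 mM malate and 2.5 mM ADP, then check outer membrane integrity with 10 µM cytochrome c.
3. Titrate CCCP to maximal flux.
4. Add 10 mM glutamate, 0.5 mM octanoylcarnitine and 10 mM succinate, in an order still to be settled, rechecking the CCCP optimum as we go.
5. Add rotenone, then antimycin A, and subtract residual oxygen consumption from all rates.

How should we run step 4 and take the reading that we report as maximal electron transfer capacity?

By step 4 the cells are already uncoupled, so further substrates should raise flux until the respiratory chain itself becomes limiting. That tempts me to take the final plateau as the maximum, but this holds only if none of the additions also depresses respiration.

I see little danger in glutamate, which supplies NADH and helps remove oxaloacetate, an inhibitor of complex II. Malate can restrain succinate oxidation somewhat, but its dose is fixed and succinate is in fivefold excess. Digitonin could damage the outer membrane, although the optimized dose and cytochrome c test already cover that. I expect succinate to give the main rise by opening a second route into the ubiquinone pool.

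Octanoylcarnitine gives me more pause. It supplies electrons, but its conversion to octanoyl-CoA draws on the free CoA that pyruvate and oxoglutarate dehydrogenases need. It is also an amphiphile, arriving after the membrane check. At 0.5 mM I would not expect it to dissolve membranes, but it might disturb them or compete with CCCP for the albumin in MiR05, pushing an optimal uncoupler dose into the inhibitory range. More CCCP could not correct that. With the NADH and succinate routes already running, there may be little flux left to gain, so even mild inhibition could produce a net fall.

I cannot say that a fall will occur in these cells. However, adding octanoylcarnitine before succinate would hide it inside the succinate rise, and both duplicates would share the error. Nor can I assume it would cancel between visits, since training may change both fat oxidation and the mix of blood cells.

I am therefore fairly confident about the order. I would add glutamate, then succinate, recheck CCCP in small increments and record a stable plateau. Only then would I add octanoylcarnitine, recheck CCCP and record a second plateau. For every chamber at both visits, I would report the higher of those two plateaus, corrected for residual oxygen consumption and expressed per cell, even when it comes before the last substrate.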